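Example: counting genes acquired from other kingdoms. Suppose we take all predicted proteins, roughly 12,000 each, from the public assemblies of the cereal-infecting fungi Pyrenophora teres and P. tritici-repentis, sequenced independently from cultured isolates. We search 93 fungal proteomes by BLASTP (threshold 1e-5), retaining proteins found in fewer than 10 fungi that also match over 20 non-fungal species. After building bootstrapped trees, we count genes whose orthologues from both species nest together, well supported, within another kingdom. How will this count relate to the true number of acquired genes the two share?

The count should consist largely of real acquisitions and fall short of the true total, because each filter demands a clear signal.

Could contamination inflate it instead? Bacterial or cereal DNA can enter an assembly, and its genes would certainly nest within another kingdom. To be counted here, however, a matching contaminant gene would have to enter two independently sequenced assemblies, survive annotation in both, and give two sequences that group together. Cultured isolates offer little opportunity for host DNA to carry over. A common reagent contaminant could reach both projects, but it would usually sit on separate small contigs and be almost identical to a known bacterial sequence. Requiring orthologues in both species leaves little room for this error.

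The losses are much larger. An old transfer inherited by 10 or more of the surveyed fungi is discarded, as is an acquired gene with enough distant fungal homologues to match at 1e-5. Genes from poorly sequenced donor groups may not reach 20 non-fungal matches, and short or rapidly evolving proteins often give trees too weak to count.

The straightforward reading therefore holds. The count is a conservative estimate of the shared acquired genes, most of which probably arrived before the two species diverged, and the true number is likely to be higher.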